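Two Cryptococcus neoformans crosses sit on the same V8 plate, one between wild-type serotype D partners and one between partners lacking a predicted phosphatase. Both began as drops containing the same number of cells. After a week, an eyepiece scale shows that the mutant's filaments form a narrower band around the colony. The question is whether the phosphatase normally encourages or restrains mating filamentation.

A band accumulates from outward growth, so its width is roughly rate multiplied by duration. Width therefore cannot reveal starting time. A repressor mutant can start by 8 hours yet finish narrower, possibly by stopping sooner. It follows that you must watch the start, where crowding hides nothing. Spread diluted, count-matched crosses on thin V8 slides and compare interior filaments per cell at about 8, 18 and 44 hours. Earlier and more implies restraint, while later and fewer suggests encouragement. Laboratories' results vary, so check that overexpression gives the opposite outcome.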